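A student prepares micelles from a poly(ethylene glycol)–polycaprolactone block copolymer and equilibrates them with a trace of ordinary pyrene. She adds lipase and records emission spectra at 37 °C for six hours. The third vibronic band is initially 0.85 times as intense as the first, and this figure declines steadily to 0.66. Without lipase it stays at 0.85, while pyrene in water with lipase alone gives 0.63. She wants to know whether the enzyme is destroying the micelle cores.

Question 1. When would it be wrong to expect I_III/I_I to fall during degradation?

Answer. That expectation fails when the probe already senses polar surroundings in the intact particle. Pyrenylmethyl end groups in poly(ester amide) nanoparticles behave this way. Their ratio starts near 0.61, rises on hydrolysis, and can peak before breakdown has finished.

Question 2. Does that concern apply to her micelles?

Answer. It does not. Her pyrene is unattached and has partitioned into the polycaprolactone cores, as the starting value of 0.85, well above the aqueous value, shows. Losing those cores should move the probe into water and lower the ratio, so the conventional interpretation holds.

Question 3. How should she analyse the spectra, and what can she conclude?

Answer. She should divide the third-band intensity, near 384 nm, by the first-band intensity, near 373 nm, and plot the result against time beside her control. The enzyme-dependent decline towards 0.63 supports loss of the hydrophobic cores. She can describe its speed by the time needed to cover half the total drop. Demonstrating ester cleavage itself requires a chemical measurement.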